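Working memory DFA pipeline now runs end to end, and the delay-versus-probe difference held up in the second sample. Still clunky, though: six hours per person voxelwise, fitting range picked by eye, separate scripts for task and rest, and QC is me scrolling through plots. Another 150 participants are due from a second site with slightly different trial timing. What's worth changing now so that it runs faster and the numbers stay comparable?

Before speeding it up, I'd check that the delay-versus-probe difference isn't produced by the trial timing. If those phases last only seconds and you join them for DFA, H tends to rise above the intact run's value, by an amount that may shift with the new timing. Joined phases can still be compared region by region, with each other and with rest cut to the same lengths. Apply both sites' timings to your resting runs, with and without simulated task responses, and run the same contrast. If a similar difference appears, fall back on whole-run DFA of task residuals, with a GLM for delay versus probe. If it doesn't, match segment durations and counts across phases and sites.

Next, freeze the fitting range in seconds before looking at the new data. For continuous runs, about 12 log-spaced windows from 12 s to a fifth of the shortest run is a reasonable start. Joined series have a shorter usable range, so choose small scales that are straight in both phases and segmented rest. Rerun both existing samples with the frozen range, since choosing by eye can favour the effect.

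Six hours usually means looping over voxels. Mask to grey matter, hold the data as a time-by-voxel array, and detrend all voxels together with one precomputed projection matrix per window size. Chunks of about 10,000 voxels keep memory modest, and it should take minutes. Confirm that it matches the old code on a few people, then run participants in parallel. If you don't need voxel maps, 200 to 400 parcels are faster still, though their exponents aren't interchangeable with voxelwise ones.

Merge task and rest into one script with shared segmenting code and a configuration file per site, and save the fluctuation values at every window size so that refitting takes seconds. For QC, tabulate motion, temporal SNR, usable length and log-log fit error, then inspect only outliers and a random 10%.

Run the first ten new participants as a technical check, then lock the version. Estimate the effect within each site before pooling, because a site covariate can't separate scanner differences from timing differences.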